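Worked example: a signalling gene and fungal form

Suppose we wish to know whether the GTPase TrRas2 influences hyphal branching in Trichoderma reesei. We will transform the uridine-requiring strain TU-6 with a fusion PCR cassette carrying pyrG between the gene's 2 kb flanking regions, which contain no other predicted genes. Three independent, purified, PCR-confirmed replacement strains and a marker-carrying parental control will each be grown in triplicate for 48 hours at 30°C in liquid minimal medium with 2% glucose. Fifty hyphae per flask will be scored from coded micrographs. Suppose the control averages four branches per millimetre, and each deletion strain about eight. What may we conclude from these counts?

We may conclude that TrRas2 restrains hyphal branching under these conditions. Deleting it roughly doubles branch frequency, from four to eight per millimetre, which shortens the average length of hypha per branch from about 250 to 125 μm.

Before crediting the gene, we should ask whether transformation itself could have produced the change. A cassette can integrate at an additional site, and transformed cells can acquire unrelated mutations. PCR confirmation of the replacement does not exclude either event. With only one strain, that would leave real doubt. Here, however, the three strains arose independently, so each would need its own accident, and all three accidents would have to increase branching by about the same amount. That is very unlikely compared with an effect of the deletion they are known to share.

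The comparison is also a fair one. The control carries the marker, so the difference is not explained by one group requiring uridine. The flanking regions contain no other predicted genes for the recombination to damage, and purification removes untransformed nuclei that could mask the phenotype. Coding the micrographs keeps expectation out of the scoring.

To present the result, we average the fifty hyphae within each flask and show the three flask means for each strain. The finding is that loss of TrRas2 causes an approximately twofold increase in branching after 48 hours at 30°C in glucose minimal medium.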